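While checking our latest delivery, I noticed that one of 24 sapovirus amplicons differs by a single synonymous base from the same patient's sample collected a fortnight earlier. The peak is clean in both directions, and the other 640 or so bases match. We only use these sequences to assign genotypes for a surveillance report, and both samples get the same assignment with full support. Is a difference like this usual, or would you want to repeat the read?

Yes, a difference like this is usual, and I would not repeat the read. Sapovirus is an RNA virus that varies within a patient, and one synonymous change in about 640 bases over a fortnight is consistent with ordinary change during continued shedding. Either a new variant arose or an existing minor one became dominant.

A clean peak in both directions makes a base-calling error very unlikely. An early reverse transcription or PCR error is possible if there was very little template, but rereading the same amplicon would not reveal that, and it would not alter the genotype.

Keep both sequences as called and report the genotype as assigned. If your report counts infections rather than specimens, count these two as one episode, subject to your usual case definition, since about 99.8% identity fits the same continuing infection. A fresh RT-PCR would only be worthwhile if you later needed that particular base as evidence, for example in tracing transmission.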